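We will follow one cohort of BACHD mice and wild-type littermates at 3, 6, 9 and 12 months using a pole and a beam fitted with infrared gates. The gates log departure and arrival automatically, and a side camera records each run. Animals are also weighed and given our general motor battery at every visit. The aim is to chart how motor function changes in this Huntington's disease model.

1. Every gate time will be paired with a video count of slides, falls and foot slips before it is interpreted. The gates register a slide as an excellent run, so the log alone could rank the most impaired animals highest. Short times with more errors will not be reported as better coordination.

2. We predict that transgenics will finish sooner on both tasks. BACHD mice can do so from 2 through 12 months despite rotarod deficits. This prediction is specific to model and age: N171-82Q mice can be fast when young and slow later, while heterozygous zQ175 mice tend to descend slowly at 6 months.

3. We will check that prediction in a separate pilot that includes retesting, and all tests will be two-sided. It derives from previously untested animals in a single laboratory, and the wider literature is mixed. Practice or our apparatus could change it.

4. At each visit, mice will start head-up on a rough pole measuring 15 mm by 80 cm. Five test trials, spaced by at least 30 minutes, will take place the day after training. Starting latency and turning time will be scored apart from total time, since a late start can conceal a rapid descent.

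5. We will summarize both the four shortest trials and controlled descents alone, because the first summary may select slides. Excluded runs will be tabulated by genotype. Times and errors will each be modeled by genotype, age and their interaction, with sex included and a random effect for mouse.

6. Because BACHD mice become heavy, we will repeat the analysis using only transgenics within two standard deviations of the wild-type mean weight.

7. Conclusions about progression will draw on slips, rotarod performance, climbing frequency and grip strength divided by weight. Raw grip force can flatter older, heavier animals.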